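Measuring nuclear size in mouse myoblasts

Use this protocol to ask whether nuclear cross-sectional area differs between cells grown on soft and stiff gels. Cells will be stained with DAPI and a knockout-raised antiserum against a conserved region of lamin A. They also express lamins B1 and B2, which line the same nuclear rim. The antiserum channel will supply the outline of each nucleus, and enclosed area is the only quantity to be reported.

An outline depends on where the label lies, whichever protein carries it. Serum made in a knockout can recognize a paralog present in the donor, as is known for GGA proteins on immunoblots. A claim about lamin A itself would therefore call for abundance blots and matched null cells that retain the other lamins. Here, all the candidate lamins mark the same boundary, and we report only its area. The ordinary procedure is sufficient.

1. Fix and stain both gel conditions together, so that processing affects them equally.

2. Collect confocal stacks with the same settings, so that you can find each nucleus's widest section.

3. Trace the rim and check that it encloses the DAPI signal. This catches broken outlines and merged neighbors.

4. Multiply the enclosed pixel count by the calibrated area per pixel, and compare conditions across independent cultures, since cells on one gel are not independent replicates.

Describe the stain as a nuclear rim marker and report the areas without adding paralog controls.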